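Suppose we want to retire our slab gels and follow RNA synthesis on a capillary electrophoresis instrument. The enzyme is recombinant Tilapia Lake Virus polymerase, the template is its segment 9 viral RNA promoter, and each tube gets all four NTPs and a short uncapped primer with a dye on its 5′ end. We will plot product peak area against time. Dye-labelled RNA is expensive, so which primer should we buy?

Most people would pick three matching bases over two, expecting a firmer grip. Yet with this enzyme, the three-match primer extends weakly in ATP and UTP and undetectably once CTP is present, while the two-match primer works throughout. Competition from CTP is the leading guess at the cause. A different detector won't alter what happens in the tube. This comes from repeated gels of one primer pair, judged by eye, so confirm it with cheap undyed versions and a labelled nucleotide, in partial and full mixes. Plan on buying the two-match primer, ending in two Cs.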